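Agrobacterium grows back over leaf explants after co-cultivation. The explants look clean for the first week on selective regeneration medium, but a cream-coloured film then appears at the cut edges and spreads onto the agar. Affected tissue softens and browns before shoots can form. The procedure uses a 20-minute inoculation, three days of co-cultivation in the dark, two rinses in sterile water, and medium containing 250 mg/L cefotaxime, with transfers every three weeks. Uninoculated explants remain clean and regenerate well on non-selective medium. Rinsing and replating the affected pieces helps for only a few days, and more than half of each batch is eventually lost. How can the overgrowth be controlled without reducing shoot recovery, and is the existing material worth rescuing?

Most likely, too many bacteria survive co-cultivation, and the cefotaxime loses activity long before your next transfer. I would reduce the load and strengthen the counterselection together.

Dilute the inoculum to an OD600 of 0.1 to 0.3, inoculate for 5 to 10 minutes, and blot well. Co-cultivate for two days at about 22 °C on sterile filter paper over the medium. Then rinse three times, soak for 20 minutes in liquid medium with 500 mg/L cefotaxime, and blot dry, since wet edges encourage regrowth.

Switch the plates to 300 mg/L timentin, which is usually gentler on regeneration than high cefotaxime. Use fresh plates, adding antibiotic below 55 °C, and transfer after one week, then every 10 to 14 days. Include uninoculated explants on timentin alone to confirm that shoot recovery holds.

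Streak the film on plates containing each antibiotic. Growth on fresh cefotaxime points to a bad stock or resistant bacteria, while no growth points to carryover and decay. If timentin also fails, try meropenem at about 25 mg/L.

Discard soft, brown or heavily coated explants and start a new batch now. Move clean pieces to timentin immediately. Rescue affected ones only if they are irreplaceable and still firm, by trimming, washing in antibiotic and plating separately.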